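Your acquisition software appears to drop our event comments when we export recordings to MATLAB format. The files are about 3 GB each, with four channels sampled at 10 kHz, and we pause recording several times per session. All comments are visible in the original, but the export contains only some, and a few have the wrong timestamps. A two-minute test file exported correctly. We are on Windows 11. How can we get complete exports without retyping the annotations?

The likeliest cause is the pauses, which can split a recording into blocks with separate time origins. To confirm, export a short test with two pauses and a comment in each block.

1. If that fails, export each block separately. Also check whether comment times are relative to their block.
2. If it works, suspect size, since older MAT formats limit variables to 2 GB. Choose v7.3 if offered, or export sections under 1 GB.
3. In either case, select all channels, since comments attached to omitted channels may be dropped.

If comments are still missing, export or copy the comment list as text and load it with readtable. Keep the originals, and compare comment counts and a timestamp after the last pause. Should mismatches persist, send support the test file and your software version.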